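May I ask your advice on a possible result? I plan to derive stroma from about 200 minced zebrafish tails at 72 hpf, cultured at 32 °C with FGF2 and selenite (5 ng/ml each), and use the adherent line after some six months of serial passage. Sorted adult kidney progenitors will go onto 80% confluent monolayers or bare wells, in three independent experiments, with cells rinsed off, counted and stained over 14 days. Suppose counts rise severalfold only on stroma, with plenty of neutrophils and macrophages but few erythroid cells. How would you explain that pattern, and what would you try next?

Your starting tissue includes the caudal haematopoietic tissue, which supports blood progenitors at 72 hpf, so a supportive line is biologically reasonable. That origin also raises the question of whether the harvested blood cells came from the tails themselves. To explain a severalfold rise, embryonic cells would have to survive six months of passage and then outnumber your added progenitors. Mature blood cells should long since have died or been diluted out, and sustained blood production would probably be obvious as round cells in the stock flasks. I think this is unlikely, and rinsing a stroma-only well would confirm it cheaply.

I would also consider whether harvesting distorts the lineage balance. Rinsing tends to leave adherent macrophages behind while recovering erythroid cells readily, so it is more likely to understate myeloid output than to create your pattern. Detached stromal cells could add a little to the counts, but would not stain as abundant neutrophils.

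The likeliest explanation is therefore that the stroma supports survival, proliferation and myeloid differentiation of the kidney progenitors, while the culture lacks enough of the signals needed for red cells. Erythropoiesis depends strongly on erythropoietin and transferrin-bound iron. In the fish, erythropoietin comes largely from organs outside the tail, and mammalian serum is a poor substitute. Few erythroid cells therefore need not mean that the stroma cannot support them, although your sorting gate may also favour myeloid progenitors.

I would next add recombinant zebrafish erythropoietin, with and without iron-loaded transferrin or carp serum, to both stromal and bare wells. Use gata1:DsRed donors, sample early as well as at day 14, and score absolute erythroid numbers with o-dianisidine staining. I would expect erythroid output to rise. If it does not, put the same sorted cells into an erythropoietin-containing colony assay to see whether erythroid progenitors were present at the start.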